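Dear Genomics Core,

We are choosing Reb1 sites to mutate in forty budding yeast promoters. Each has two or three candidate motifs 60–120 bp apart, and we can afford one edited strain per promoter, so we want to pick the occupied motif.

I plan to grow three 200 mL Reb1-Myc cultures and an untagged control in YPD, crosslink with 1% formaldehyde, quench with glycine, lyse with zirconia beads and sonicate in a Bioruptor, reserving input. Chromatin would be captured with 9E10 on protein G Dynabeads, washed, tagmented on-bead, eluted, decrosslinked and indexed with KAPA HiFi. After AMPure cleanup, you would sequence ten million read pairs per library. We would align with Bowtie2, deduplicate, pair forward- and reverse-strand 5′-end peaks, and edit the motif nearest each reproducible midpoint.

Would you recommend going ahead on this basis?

Choosing between motifs 60 to 120 bp apart depends on what determines the ends of the sequenced fragments. Depth is unlikely to be limiting, since ten million pairs is ample for a 12 Mb genome. Reb1 binds DNA directly and should crosslink adequately, while the untagged strain and input help expose antibody background and uneven recovery. Paired reads also make it unlikely that deduplication will discard much real signal. The preparation should therefore identify bound promoters well.

Locating the protein within those promoters is harder. Pairing forward and reverse 5′-end peaks gives precise positions when an exonuclease has digested each strand up to the crosslinked protein. This protocol has no such digestion. Its ends come from Tn5 insertion into sonicated fragments, typically a few hundred base pairs long, which will often carry two or three candidate motifs together.

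Broad strand distributions can still centre on an isolated site, and Tn5 may leave a local footprint, so some calls would probably be correct. However, insertion depends on sequence and accessibility, and Reb1 usually sits in a nucleosome-depleted region, often off centre. The midpoint could therefore be drawn towards the middle of the accessible DNA. A shift of only 30 to 60 bp would select the neighbouring motif, and two occupied motifs could merge into one intermediate peak. These biases would recur in all three cultures, so reproducibility would not reveal them. Nor would the controls reliably correct them, because neither reproduces insertion around captured Reb1 complexes. With one strain per promoter, a wrong choice could then be mistaken for evidence that Reb1 binding does not matter.

As written, the plan carries a substantial risk of editing the wrong motifs, although the fraction affected is uncertain. One change is recommended with fairly high confidence: replace the tagmentation-only library preparation with ChIP-exo, including on-bead lambda exonuclease digestion. The cultures, antibody and controls can stay, and the paired peaks should then mark borders tight enough to separate the candidates.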